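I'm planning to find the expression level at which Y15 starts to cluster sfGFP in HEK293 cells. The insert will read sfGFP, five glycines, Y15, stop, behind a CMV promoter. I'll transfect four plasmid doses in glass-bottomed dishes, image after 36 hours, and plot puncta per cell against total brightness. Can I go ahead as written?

You would be measuring a tag's strength in just one location, the tip of the chain. Because placement can change how well a short sequence works, a threshold measured that way may mostly describe the layout.

That matters here, since Y15 assembles poorly at the extreme C-terminus of sfGFP, though the reason is unknown. Your curve would make the tag look feebler than it is, and might show no threshold at all.

Rebuild the insert as start, Y15, short glycine linker, sfGFP, stop. If the tag must come after the protein, put an HA epitope between Y15 and the stop codon, which gives comparable assembly. Stay with sfGFP, whose weak dimerization probably helps puncta appear, since monomeric cargo can cluster invisibly. Before running the doses, check fluorescence anisotropy, expecting a working fusion to give about half the untagged value.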